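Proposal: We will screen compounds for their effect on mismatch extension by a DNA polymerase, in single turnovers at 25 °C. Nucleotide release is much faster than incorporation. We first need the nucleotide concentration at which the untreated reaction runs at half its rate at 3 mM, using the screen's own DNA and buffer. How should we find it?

Review: A saturation curve usually gets a one-site fit, and a model with too few parts hides the omission in its fitted constants. Neutron scattering fits can overstate oil-water interfacial area this way, probably by leaving out a layer of surfactant headgroups. In mismatch extension, the rate midpoint can lie severalfold above the net Kd, possibly because a second nucleotide accelerates chemistry.

That misleads only someone who infers binding from it. You want the concentration that produces a particular rate, and any acceleration will be present equally in your calibration and your untreated controls. Run an ordinary quench series up to 3 mM, and read off the concentration giving half that top rate.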